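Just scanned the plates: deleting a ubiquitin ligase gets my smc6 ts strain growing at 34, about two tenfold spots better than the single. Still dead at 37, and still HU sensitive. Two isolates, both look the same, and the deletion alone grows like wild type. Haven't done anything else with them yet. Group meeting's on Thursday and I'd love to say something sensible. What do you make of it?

It looks like partial suppression, and the deletion's normal growth argues against a general growth advantage. My best bet is that the doubles have more of an unstable Smc6 protein around, enough for 34°C but not for 37°C or replication stress. I'd measure that before proposing a pathway role, because a strain that has regained the protein can't tell you how cells cope without it.

I'd consider three explanations, in this order:

- Losing the ligase stabilises the mutant protein or a partner. This is common with ts alleles, especially if the ligase works in quality control, as San1 does. A cycloheximide chase would test it, and an extra copy of the ts allele should mimic the rescue.
- A second mutation is responsible, perhaps also by restoring Smc6. Two matching isolates don't exclude this, even if made independently, since both faced the same selection for better growth. Putting the ligase gene back should restore poor growth at 34°C. If it doesn't, backcross to see whether suppression follows the deletion, and sequence the smc6 allele.
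- The deletion reduces the need for Smc5/6, perhaps by limiting the recombination intermediates it has to handle. This moves up the list if the ligase acts at forks, although the classic suppressor of this kind, mph1 deletion, also relieves HU sensitivity. Unchanged Smc6 levels, rescue of other Smc5/6 alleles and similar rescue by another deletion in that pathway would support it.

Before Thursday, if you have an antibody or tagged allele, blot Smc6 with a loading control in wild type, the single and both isolates, at 25°C and after about three hours at 34°C (longer if the single's level hasn't fallen). I'd also repeat the spots with all four genotypes at 25, 32, 34, 35 and 37°C. Add 25, 50 and 100 mM HU at the permissive temperature, since a single high dose can hide partial rescue. Freeze both isolates now and start the add-back, with an empty vector control.

At the meeting, you could say: "Two smc6 ts isolates lacking this ligase grow about a hundredfold better at 34°C, with no rescue at 37°C or on HU so far. I'm checking whether they've simply regained Smc6 protein, and testing by complementation whether the deletion is responsible."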